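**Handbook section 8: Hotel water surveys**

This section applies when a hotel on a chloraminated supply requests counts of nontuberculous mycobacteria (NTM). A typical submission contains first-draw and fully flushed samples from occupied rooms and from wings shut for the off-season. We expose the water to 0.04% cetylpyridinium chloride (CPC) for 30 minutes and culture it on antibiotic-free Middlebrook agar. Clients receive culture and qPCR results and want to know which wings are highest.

1. Measure heterotrophs and disinfectant residual in every sample. At thousands of CFU/mL, enough competitors may survive CPC to inflate counts tenfold or more. This level is only a guide, so verify it against your identifications.
2. Plate suspect water at several volumes to obtain 1–300 colonies. Add antibiotic-containing plates to suppress competitors, and check their NTM recovery.
3. Subculture a random 10% or more of colonies, since choosing for variety distorts proportions. Increase this when NTM are rare.
4. **Identify the picks even when qPCR agrees with culture.** Idle plumbing can enrich NTM and competitors alike. Use bead-beaten extracts for MALDI-TOF, with a mycobacterial library and positive control.
5. Log NTM, other organisms, unknowns and failed regrowth separately. Unknowns need acid-fast staining or sequencing because they could belong to either group.
6. Compute adjusted CFU/L as presumptive CFU/L times the NTM fraction of analyzed isolates. Use that sample's fraction, because selectivity changes with room and flushing.
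7. Rank wings on adjusted counts, listing presumptive counts and isolate totals. Flag low adjusted counts with high qPCR as compromised cultures, because NTM may be masked.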